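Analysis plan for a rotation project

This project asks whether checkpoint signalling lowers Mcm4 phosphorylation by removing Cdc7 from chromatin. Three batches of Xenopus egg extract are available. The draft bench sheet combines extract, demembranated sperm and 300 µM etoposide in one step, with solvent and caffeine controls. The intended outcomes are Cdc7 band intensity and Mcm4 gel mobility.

The primary comparison will instead use etoposide added about 30 minutes after sperm, once microscopy confirms assembly at 23 °C in each batch. Simultaneous addition traps topoisomerase II during decondensation and yields stunted nuclei with less Cdc7. That checkpoint-independent loss would mimic the mechanism being tested.

Additions at 0 and 15 minutes will check whether this holds in our batches, since evidence across laboratories is mixed. Every schedule will be run with and without 5 mM caffeine and sampled 40, 60 and 90 minutes after sperm addition. We will record nuclear size, an independent checkpoint marker, and bound topoisomerase II, Cdc7 and protein phosphatase 1. Mcm4 hyperphosphorylation will equal 100 times the signal in the upper half of the band, divided by the whole-band signal.

Rescue will be scored for each outcome. If caffeine restores Mcm4 phosphorylation but leaves Cdc7 low after early dosing, we will report two effects. An intact shift after late dosing, despite an active checkpoint, would suggest that Cdc7 is normally in excess and that visible loss needs both reduced kinase and checkpoint-driven dephosphorylation.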